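On a quick reading, I'd blame poor DNA delivery when muscle precursor cells transfected in suspension yield little protein. But many stay rounded and few form fibres, while the same polymer reagent works on an attached layer. Detachment and concentrated polymer possibly stress cells that need close contact to fuse.

What I take from this is that a reagent's apparent effect can depend on what the cells have just been through.

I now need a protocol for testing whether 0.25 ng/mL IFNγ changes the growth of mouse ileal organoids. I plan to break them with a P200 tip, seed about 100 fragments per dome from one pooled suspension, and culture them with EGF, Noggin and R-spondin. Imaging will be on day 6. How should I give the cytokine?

My cells, too, could meet a reagent while still reacting to being pulled apart. The tip stands in for detachment, IFNγ for the polymer, and organoid establishment for fibre formation. Dosing at seeding would lower my counts, and I'd call a tolerated dose inhibitory. The vehicle wells would give no warning, because they never get the combination. I can't assume a shared mechanism, and my assay has to start from fragments, so I need to let them recover.

For these organoids, it is known that even this low dose reduces establishment within five minutes of disruption, but not after 90 minutes. I'll note when I break them, add 500 µL of cytokine-free medium and leave every well for 24 hours. Then I'll count, add IFNγ or vehicle, and refresh on day 3. On day 5 I'll return to plain medium, making four days of exposure, because five can deplete Lgr5-positive stem cells.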